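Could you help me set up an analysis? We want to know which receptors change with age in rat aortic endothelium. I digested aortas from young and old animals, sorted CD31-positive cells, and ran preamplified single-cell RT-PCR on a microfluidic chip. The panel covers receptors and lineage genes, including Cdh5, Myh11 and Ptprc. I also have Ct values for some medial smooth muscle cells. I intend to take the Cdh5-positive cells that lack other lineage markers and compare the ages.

Look at Myh11 levels before requiring its absence. Preamplification detects traces, and fresh aortic endothelial cells can all carry a little Myh11, so your filter could leave nothing to compare. The evidence is limited and comes from mice, so check it in your rats.

First, plot Myh11 Ct for the Cdh5-positive candidates beside your medial cells. Weak signal in nearly all candidates calls for a threshold, while a few at muscle strength are probably contaminants or doublets.

Next, try a cutoff halfway between the two median Ct values, provided it lands in a clear gap. Keep candidates with a higher Ct or no signal, and flag overlapping cells as ambiguous.

Then confirm identity with other genes. Retained cells should generally express Adgrf5 and Adgrl4, with little or no Lgr6 or Mrgprf. Verify that the latter pair marks your rat muscle cells. Ptprc can remain a simple exclusion if it shows no widespread background.

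Finally, count losses at each age, shift the cutoff by one or two cycles, and distrust receptors that track residual Myh11.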